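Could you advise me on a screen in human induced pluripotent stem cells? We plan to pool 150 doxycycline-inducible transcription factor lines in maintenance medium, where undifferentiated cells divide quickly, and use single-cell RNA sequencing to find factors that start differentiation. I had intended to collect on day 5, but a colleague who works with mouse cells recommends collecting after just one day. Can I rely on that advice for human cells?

Check it first. In mouse embryonic stem cells in serum and LIF, many potent factors act within a day and some then dwindle, so waiting five days costs hits. Day 1 works there, though it misses slower responses. Your human cells might keep a different schedule.

Grow two or three strong lines and one weak line with and without doxycycline. Measure live counts and pluripotency and lineage markers at 24 and 72 hours. If markers shift by 24 hours and strong lines lag by 72, harvest mainly on day 1, adding a later sample for slow responders. Otherwise, keep day 5.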